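The spikes on a zebrafish's jaw are capped with dead, leaky cells. These soak up calcein, a dye used to follow bone mineralization, so shedding the caps looks like losing bone.

Similarly, the protein MPP8 is used to locate the gene-silencing complex HUSH, but also binds the genome without it. Its signal can rise while HUSH departs. Both markers report more than their names promise.

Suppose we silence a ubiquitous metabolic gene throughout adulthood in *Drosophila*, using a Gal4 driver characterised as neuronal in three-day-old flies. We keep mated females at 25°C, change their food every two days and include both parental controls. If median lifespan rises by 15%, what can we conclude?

Again one marker defines the target beyond its tested range, so unnoticed contributors could inflate the target's importance.

| Case | Marker | Intended | Also included |
|---|---|---|---|
| Fish | Calcein | Bone | Skin caps |
| Genome | MPP8 | HUSH | Independent MPP8 |
| Fly | Driver | Neurons | Possibly other aging tissues |

For this driver, that is only a suspicion, but it has a precedent. In *C. elegans*, "neuronal" *rab-3* transgenes can express in the intestine from about adult day 5 and enable RNAi there, leaving lifespan effects attributable to either tissue or both.

Unlike skin fluorescence, stray knockdown cannot be masked afterwards. Measure reporter silencing across tissues in young, middle-aged and old flies, then knock the gene down directly in any additional tissue. Meanwhile, conclude only that it acts in driver-expressing cells.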